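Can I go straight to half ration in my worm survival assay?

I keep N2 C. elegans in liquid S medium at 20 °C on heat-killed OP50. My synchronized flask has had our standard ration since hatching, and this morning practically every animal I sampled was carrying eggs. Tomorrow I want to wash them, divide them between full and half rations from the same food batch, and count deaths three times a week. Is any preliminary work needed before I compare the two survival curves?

Best answer: Go ahead as planned.

Halving heat-killed food is risky when larvae have to grow on it. Heating probably destroys nutrients needed for development, so an adequate ration may have little to spare, and even a twofold dilution can send larvae into the arrested dauer stage. Anyone starting that diet at L1 should first check that the worms mature on it.

Your worms are carrying eggs, so they are already adults, and adults cannot enter dauer. Since practically all of them matured, you aren't selecting an unusual minority either. A larval feeding pilot would add nothing to this comparison.

Wash away the old food and assign the animals at random to replicate cultures at each ration, with equal volumes and worm densities. Control progeny the same way in both groups, and keep food storage and feeding times consistent. Count age from the same day of adulthood, record deaths, and censor lost animals. Then plot Kaplan-Meier curves and compare them with a log-rank test. That will show whether half ration changes adult survival under your conditions.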